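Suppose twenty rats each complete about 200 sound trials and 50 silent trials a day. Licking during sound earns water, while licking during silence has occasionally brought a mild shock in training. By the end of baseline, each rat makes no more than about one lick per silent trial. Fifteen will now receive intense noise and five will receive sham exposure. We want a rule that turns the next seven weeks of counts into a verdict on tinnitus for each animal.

As a bookkeeping model, write licks per silent trial after a given band as L = B + T + E. Here B is baseline licking, T is extra licking from a phantom sound, and E is extra licking from weakened suppression.

We observe L − B = T + E. Exceeding baseline therefore indicates T only if E is near zero.

Removing shock aims to protect T from relearning, but makes E positive. Even shams, with T = 0, then cross the cutoff. Holding E near zero requires keeping the baseline schedule and current for everyone.

Heavy punishment could shrink T, so that schedule should be light. Use the minimum one-second shock that breaks spout contact, on at most half of silent licks, after a two-second grace period. Cap it at two per preceding band and ten per session. T can survive this.

The rule follows: call the behavior lasting if L for any band consistently exceeds the highest of four stable baselines during weeks five to seven, after transient effects have faded.

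Stable shams check that E stayed small. They cannot show whether a falling T reflects recovery or relearning.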